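I could easily misread a sea urchin embryo injected with Smad6 mRNA as showing simple loss of BMP signalling. Slightly above the selective dose, Smad6 also suppresses responses to a second signal, Nodal, probably through related machinery. A tissue that both signals restrict then spreads much further than BMP loss explains.

Aminooxyacetate misleads differently. Meant to block a bacterial enzyme that makes hydrogen sulfide, it can increase the gas, probably because sulfide-consuming enzymes use the same cofactor and are inhibited too. In both cases the readout sums the effects on the target and its relatives.

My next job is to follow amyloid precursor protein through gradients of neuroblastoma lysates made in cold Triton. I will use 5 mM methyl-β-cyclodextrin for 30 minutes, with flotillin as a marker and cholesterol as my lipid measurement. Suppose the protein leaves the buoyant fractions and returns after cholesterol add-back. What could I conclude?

I too would be naming a cause from a reagent's label, although the target has relatives that feed the same readout. Mine are phosphatidylcholine and sphingolipids. They help build these membranes, so I would expect an overestimate, as with Smad6, more than a reversal. The analogy cannot tell me which lipids actually leave.

As it happens, mild cyclodextrin can shrink both their shares and displace a protein while bulk cholesterol appears untouched. Added cholesterol can still bring the protein back, perhaps by restoring order. I could therefore say only that flotation is cyclodextrin-sensitive and that cholesterol loading reverses the change.

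Other labs get mixed results, so I need my own measurements. I will quantify all three classes per milligram of membrane protein in vehicle, treated, add-back and time-matched recovery dishes. If add-back overshoots control cholesterol or leaves other lipids low, I will suspect compensation, and test whether reducing cholesterol synthesis moves the protein too.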